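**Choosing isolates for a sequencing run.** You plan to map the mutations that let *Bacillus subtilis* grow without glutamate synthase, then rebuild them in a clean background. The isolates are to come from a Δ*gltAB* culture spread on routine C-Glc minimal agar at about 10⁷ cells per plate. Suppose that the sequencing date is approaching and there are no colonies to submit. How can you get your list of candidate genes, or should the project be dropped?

**What is wrong.** Routine C-Glc contains 25 mM ammonium sulphate, and at this inoculum it yields no *gltAB* suppressors within eight days. The same strain does yield them with about five times as much ammonium, and does best with urea as well. Your gene list depends on changing the agar.

**What to do.**

1. Prepare glucose minimal agar with final concentrations of 134 mM ammonium sulphate (17.7 g/L) and 74 mM urea (4.44 g/L). CGXII and supplemented C-Glc are both suitable. Urea alone gives only a few colonies, so do not omit the extra ammonium.
2. Wash the cells free of their growth medium and spread about 10⁷ per plate.
3. Keep the plates at 37°C for eight days. Collect the colonies visible by day three and also those that come later, since they can differ genetically.
4. Purify each isolate on the same agar, and sequence it alongside the parent.
5. Inspect *ansR* first. Most early suppressors have inactivated this repressor, allowing aspartase to assimilate ammonium. Some also have a mutation in the fumarase gene, *citG*.
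6. Examine read depth across the aspartase gene, *ansB*. Late isolates can carry an amplification that a table of point mutations would miss.

**If someone objects that ordinary medium should be enough.** A fully rebuilt *gltAB ansR citG* strain does grow in SM medium, with just 15 mM ammonium sulphate. However, a medium can sustain the finished strain without being suitable for selecting it. It remains open whether added nitrogen allows the parent a little growth in which to mutate or helps fresh mutants establish colonies. The recipe works in either case.

Keep the project, repeat the selection on the supplemented agar, and book the sequencing late enough to include the day-eight isolates.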